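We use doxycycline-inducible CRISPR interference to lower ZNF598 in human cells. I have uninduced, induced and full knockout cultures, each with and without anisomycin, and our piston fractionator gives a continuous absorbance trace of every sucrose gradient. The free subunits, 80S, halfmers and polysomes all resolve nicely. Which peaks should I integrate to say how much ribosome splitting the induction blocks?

Integrate polysomes, 60S and 80S. Losing ZNF598 suppresses the anisomycin-driven shift from polysomes into both 60S and 80S. Halfmers look like splitting products, but they still form in knockouts, so scoring them understates the block. Report them separately.

Express each of the three as a fraction of total ribosomal absorbance, and take Δ as anisomycin minus untreated. Percentage block is 100 × (Δuninduced − Δinduced)/(Δuninduced − Δknockout). Average those whose controls separate well beyond replicate noise. The evidence comes from one cell line, so confirm the directions in your knockout.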